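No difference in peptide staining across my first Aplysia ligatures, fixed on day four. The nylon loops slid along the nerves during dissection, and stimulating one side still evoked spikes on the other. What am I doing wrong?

Your ligatures are too loose. Sliding loops and spikes crossing the tie both indicate intact axons, so transport probably never stopped.

1. Switch to 6-0 or 7-0 braided silk, which grips better than nylon. Tighten a surgeon's knot until the nerve is sharply pinched, then add two throws.
2. Practice on an isolated nerve until the tie stays put and spikes no longer cross it, while each side still conducts.
3. Keep day four for now, and repeat that test before fixing. Using the opposite nerve as a control, look for fading on the side cut off from the cell bodies. Swollen, bright axons may appear within a millimeter of the knot, but a good tie need not produce them.

If the thick sheath still protects the axons, crush the nerve and tie over the crush, or cut between two ties. Leave the ganglion attached at dissection so you know which side is central.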